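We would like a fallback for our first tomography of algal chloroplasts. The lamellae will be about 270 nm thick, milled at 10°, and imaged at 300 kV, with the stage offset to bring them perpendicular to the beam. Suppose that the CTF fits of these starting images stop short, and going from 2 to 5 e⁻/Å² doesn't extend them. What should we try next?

Most people would suspect a defocus gradient from the milling angle, but your stage offset removes that. What levelling leaves behind is variation along the line of sight. Whenever a detector adds up layers whose patterns differ slightly, the coarse structure survives and the fine structure averages away, at any exposure. Your layers differ in defocus, which probably costs you the outer Thon rings, so a further dose increase would risk damaging the thylakoids for nothing.

I would try thinner milling. In untilted images of other cellular lamellae, raising the dose within about 1–9 e⁻/Å² improves the confidence score but scarcely the fitted resolution, which correlates with local thickness. That still needs checking in your algae. Measure thickness in your first tomograms and plot fitted resolution against it. If thinner areas fit further, mill to the value you need, with 180 nm as a provisional upper limit. Then compare old and new lamellae at the same dose, judging by fitted resolution alone.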